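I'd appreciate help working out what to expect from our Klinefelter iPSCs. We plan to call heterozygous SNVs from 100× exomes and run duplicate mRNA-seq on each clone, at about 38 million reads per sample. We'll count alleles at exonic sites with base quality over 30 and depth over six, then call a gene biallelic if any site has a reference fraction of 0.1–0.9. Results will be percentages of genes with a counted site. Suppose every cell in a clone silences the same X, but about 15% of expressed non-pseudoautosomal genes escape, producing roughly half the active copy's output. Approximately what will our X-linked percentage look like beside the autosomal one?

An escaping gene produces one unit from the active X and half a unit from the inactive X, giving a reference fraction near one third or two thirds. Both lie well inside the window. A silenced gene sits near zero or one, and a typical autosomal gene near one half. Because the call is binary, an escapee counts fully despite its lower output.

Shallow coverage could hide the weaker allele. At seven reads, the chance of missing it is (2/3)^7, or about 6%, against about 2% for missing either allele of a balanced autosomal gene. By twenty reads, the failure rate for an escapee is below 1%. With 38 million reads, many counted genes will exceed that depth or have several sites, so the loss should be under one percentage point of the X-linked total.

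Conversely, one erroneous read can make a site with seven to ten reads biallelic, and any one site suffices. Above Q30, however, base errors occur less than once per thousand calls, and only some produce the other allele. That gives roughly 0.3% false calls per shallow site. Even several such sites per gene would add only about a point.

Pseudoautosomal genes matter somewhat more, since they are normally biallelic. As a rough illustration, adding six to 120 informative non-pseudoautosomal genes changes 18/120 to 24/126, or 19%. Their weight would be greater in a donor whose two X chromosomes are largely identical, so they are best listed separately.

The expected result is therefore roughly 15% biallelic among informative non-pseudoautosomal X genes, or around 15–20% with pseudoautosomal genes included. The autosomal figure should be roughly 90% or more, falling short of 100% through sampling, imprinting, strong allelic imbalance and occasional genotype errors.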